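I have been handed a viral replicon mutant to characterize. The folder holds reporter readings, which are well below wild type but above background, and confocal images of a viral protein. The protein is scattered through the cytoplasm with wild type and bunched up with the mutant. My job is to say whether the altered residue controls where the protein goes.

First I need two functionally unrelated mutants whose replication and protein levels are just as low at imaging time. I'll image them beside mine and wild type, all replicating, and compare punctum distances from the nucleus per cell. If only mine bunches, weak replication alone can't explain it. If they bunch too, specificity is unproven.

A plasmid is tempting, but I'd verify either answer during replication, since hepatitis C NS5A mutants can look different between systems. Findings elsewhere are mixed, so I'll check that the pattern repeats here.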